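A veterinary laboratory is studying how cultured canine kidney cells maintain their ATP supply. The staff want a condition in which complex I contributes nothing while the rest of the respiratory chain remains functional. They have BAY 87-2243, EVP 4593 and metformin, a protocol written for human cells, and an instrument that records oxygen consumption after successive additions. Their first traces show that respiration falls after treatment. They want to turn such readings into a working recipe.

An oxygen trace is the sum of mitochondrial respiration and background consumption. Basal respiration largely follows ATP demand, so it does not reveal how much capacity survives treatment. FCCP uncouples respiration from that demand, exposing the maximal rate, F. Rotenone with antimycin A stops the chain, exposing the background, B. Capacity is therefore F − B, and the surviving fraction is:

R = (F treated − B treated) / (F vehicle − B vehicle).

Full blockade implies that R is near zero. Further drug only invites other effects, so the right dose is the lowest that reaches this point.

That dose depends on drug entry and binding, so it cannot simply be copied from a human protocol. Between models, it can move about twentyfold for BAY 87-2243 yet only about twofold for EVP 4593. These expectations rest on a few human and mouse lines, and canine cells need their own curve.

To obtain it, bracket 1–20 µM BAY 87-2243 or 100–200 nM EVP 4593, extending as necessary. Record the baseline, then add inhibitor, oligomycin, independently titrated FCCP, and rotenone/antimycin. Metformin enters slowly and needs 24 hours of preincubation. Check solubility too, since 0.1% DMSO implies a thousandfold stock, or 20 mM for 20 µM.

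R says nothing about other targets, and the size of the dose cannot settle that question. However, a drug acting solely on complex I should do nothing to cells lacking it. Treat parental cells and isogenic NDUFS3 knockouts for 72 hours with pyruvate and uridine, and calculate for each:

Growth inhibition (%) = 100 × (1 − treated fold growth / vehicle fold growth).

Inhibition in knockouts indicates off-target action. Widespread caspase activation in supplemented high-glucose medium also suggests it.

Finally, pyruvate and malate feed complex I, whereas succinate bypasses it. In permeabilized cells, the chosen dose should therefore eliminate ATP synthesis from the first pair while preserving synthesis from succinate. The resulting recipe applies only to these cells in culture.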